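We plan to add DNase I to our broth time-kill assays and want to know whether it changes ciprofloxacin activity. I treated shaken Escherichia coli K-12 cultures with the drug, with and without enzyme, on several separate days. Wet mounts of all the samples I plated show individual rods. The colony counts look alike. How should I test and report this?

Directly comparing log counts is standard, but it can mislead when an enzyme splits clumps, giving more colonies per survivor and hiding killing. Your plated samples contain individual rods with or without DNase, so that flaw does not apply. Go ahead with the ordinary comparison. At your chosen endpoint, take each day's log10 difference between treatments, then report the mean with a paired t confidence interval. If it spans zero, say that DNase had no detectable effect on ciprofloxacin killing in broth, within the limits of that interval.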